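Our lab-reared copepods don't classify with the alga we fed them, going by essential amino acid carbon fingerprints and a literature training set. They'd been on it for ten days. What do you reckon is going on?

My best bet is a mismatch with the training set. Derivatization corrections and calibration differ between labs, and your strain may fall outside its group's published range. LDA will still assign every sample somewhere, however poor the fit.

The quickest test is to run the actual feed alga alongside the copepods. Subtract each sample's mean essential amino acid δ13C from its individual values, using the same amino acids throughout, and compare the patterns. If they match each other but both misclassify, the library or your choice of amino acids is the problem. Cross-validate the library on exactly the amino acids you used. Diatoms and prasinophytes can overlap without isoleucine, so if that's your mix-up and you omitted it, add it or pool the two. If the groups separate well, use your own measured sources.

If the alga classifies correctly and the copepods don't, suspect incomplete turnover. Ten days can be enough for fast-growing juveniles, but adults, especially large or cold-water species, can retain much of their old protein. They should then plot between the previous diet and the new one. Rear them from nauplii on the alga, or sample weekly until values level off. Eggs usually reflect a new diet sooner.

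The third possibility is other food, such as biofilm or protists that have eaten bacteria. A shift towards the bacterial group would support this, and fresh feed with frequent water changes should reduce it.

Before spending anything, check the chromatograms for small or overlapping peaks and repeat the classification without the doubtful amino acids, provided the sources still separate after recentring and refitting. If you saved no feed, regrow the strain under the same conditions.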